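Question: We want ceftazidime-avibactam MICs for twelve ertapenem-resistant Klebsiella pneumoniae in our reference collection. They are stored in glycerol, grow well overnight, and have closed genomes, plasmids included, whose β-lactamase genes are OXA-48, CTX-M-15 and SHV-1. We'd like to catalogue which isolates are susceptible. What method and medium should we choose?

Best answer: The medium matters whenever a resistance enzyme relies on it for a cofactor, because a poor supply can conceal the resistance. With this drug, some isolates making NDM or VIM pass as susceptible, apparently because ordinary broth leaves those enzymes short of zinc.

For that to happen, there has to be a metallo-β-lactamase in the cell. Your complete genomes show none. OXA-48, CTX-M-15 and SHV-1 all hydrolyse their substrates through an active-site serine and have no need of zinc.

Use standard microdilution in cation-adjusted Mueller-Hinton broth, with doubling dilutions of ceftazidime and avibactam fixed at 4 mg/L. Include your normal control strains, read after 16–20 hours at 35 °C, and catalogue MICs of 8/4 mg/L or less as susceptible.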